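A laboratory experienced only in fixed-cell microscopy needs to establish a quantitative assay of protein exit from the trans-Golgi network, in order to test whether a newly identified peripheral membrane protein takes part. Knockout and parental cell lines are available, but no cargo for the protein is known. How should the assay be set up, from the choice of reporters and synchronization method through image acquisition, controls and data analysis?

Use RUSH (retention using selective hooks) with a fixed-cell time course, which gives synchronized transport without requiring live imaging. Because the cargo is unknown, test several routes, using VSV-G or E-cadherin, a GPI-anchored protein, a soluble secreted protein, and LAMP1 or a mannose 6-phosphate receptor. Give each a streptavidin-binding peptide and a luminal GFP, with an ER hook.

Express the reporters modestly in parental and knockout cells, using low-biotin medium to prevent leakage. Release with 40 µM biotin at 37 °C, add 100 µg/ml cycloheximide, and fix in 4% paraformaldehyde at 0, 15, 30, 45, 60, 90 and 120 minutes. If Golgi arrival differs between lines, release for two hours at 20 °C in HEPES-buffered medium to accumulate cargo in the TGN, then start the clock by adding 37 °C medium. Temperature-sensitive VSV-G, shifted from 40 to 32 °C, is a good alternative if RUSH leaks, but tests only one route.

Stain surface cargo with anti-GFP before permeabilization, then label the TGN with golgin-97 or TGN46, checking that the knockout leaves the marker unchanged. Collect confocal stacks through whole cells at 60× or 63×, with identical, unsaturated settings. Choose fields using the marker channel, and record 30 to 50 cells per condition and time in three independent experiments.

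Include no-biotin samples, a sample held at 20 °C as an exit block, and single-colour controls. Rescue at near-endogenous expression is the essential specificity control, ideally with a second knockout clone.

In Fiji or CellProfiler, subtract background, mask the TGN using its marker, and calculate TGN/total and surface/total fluorescence in cells of similar expression. Compare half-times of decline from the peak, using experiments as replicates. Measure soluble cargo in the medium too. Normal arrival followed by slower, rescuable emptying supports a role in exit.

Normal emptying does not exclude a role, because microtubule-dependent tubules can drain the TGN when sorting fails. This applies to AP-1 in HeLa cells but may not to your protein. To check, repeat in 10 µM nocodazole from four hours before release onward, masking all the scattered stacks and confirming that parental cells still export. A larger knockout/parental half-time ratio in nocodazole suggests such a bypass, as do tubules shared by normally separate cargoes in untreated knockouts, although tubules fix poorly. If every cargo still behaves normally, try acute depletion with a degron, since knockout lines can adapt.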